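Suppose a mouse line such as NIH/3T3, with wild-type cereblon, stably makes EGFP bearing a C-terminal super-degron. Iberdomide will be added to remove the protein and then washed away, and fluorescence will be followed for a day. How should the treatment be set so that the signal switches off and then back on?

Fluorescence reflects production minus loss, so a useful dose must make loss dominate during treatment and let production rebuild the pool afterward.

The first requirement barely separates 10 nM from 1 μM, since both halve the signal in roughly half an hour. The second therefore decides. After 0.1 or 1 μM, fluorescence rises at 3 h but sinks again at 6 h. After 10 nM, it reaches about 70% of baseline and holds.

Because both curves begin upward, telling them apart requires readings at 6 and 24 h. Include those times, and treat with about 10 nM.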